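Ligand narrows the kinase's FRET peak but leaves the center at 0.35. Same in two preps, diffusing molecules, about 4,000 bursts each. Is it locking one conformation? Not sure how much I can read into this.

Possibly, but for now you can only say that the ligand reproducibly narrows the distribution. An unchanged center fits locking into a middle conformation, but it also fits faster exchange between the same states.

You can check most of this with your existing data:

1. Rule out photon statistics first. At 0.35, shot noise alone gives a standard deviation of about 0.07 with 50 photons and 0.05 with 100, so brighter bursts narrow the peak. Compare bursts with matched counts and background, and filter out acceptor blinking and bleaching.
2. Run burst variance analysis. Excess variance within apo bursts that disappears with ligand means that millisecond exchange has either stopped or become much faster. Broad apo peaks without it suggest slower exchange or static heterogeneity.
3. If you have pulsed excitation, plot donor lifetime against FRET. A single conformation lies on the static line, whereas rapid averaging between well-separated states falls off it. This is your best test of locking, although small motions can escape it.

Next time, titrate the ligand at constant solvent concentration and include a nonbinding analog. Narrowing that tracks the Kd ties the effect to binding, and unchanged dye lifetimes and anisotropies argue against a dye artifact. Before writing "locks," I'd want a second labeling pair to agree, since one distance can hide motion elsewhere.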